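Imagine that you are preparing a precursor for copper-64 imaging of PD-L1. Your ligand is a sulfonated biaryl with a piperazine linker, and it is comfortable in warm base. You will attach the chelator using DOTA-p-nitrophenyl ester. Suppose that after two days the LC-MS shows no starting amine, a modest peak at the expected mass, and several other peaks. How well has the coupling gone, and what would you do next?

A quick verdict would count every unexpected peak as lost material and call this a poor coupling. Yet some of those peaks can be your own conjugate, with one to three extra p-nitrophenyl groups on the chelator. Purify now and you throw them out. With this kind of ligand in DMF and DIPEA, heat clears them, and the likely explanation is that they revert to the compound you wanted.

Let us take the procedure from the beginning. You couple in dry DMF with DIPEA at room temperature until the amine is used up, which takes around 48 hours. Then you do some arithmetic. Add 386.18 to the amine's mass to get the neutral product mass. Add 121.02 to that once, twice and three times, and search your LC-MS data for all four species. If there are no adducts, go ahead and purify.

When they are present, here is the step to remember. Before you concentrate anything or add any acid, stir the mixture at 70 °C for 3 hours. Those conditions work, though you shouldn't regard them as the best possible.

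Now take another LC-MS and ask two questions. Have the adducts fallen, and has the product risen? You need both answers, because some adduct may end up as something else. Should adducts linger, take an aliquot and try heating longer or adding a little water.

Finally, cool the reaction, take off the solvent, and run a C18 column in water and acetonitrile with 0.1% TFA. You can locate p-nitrophenol at 317 nm.

Expect to isolate something like a third to three-quarters of the theoretical amount. This route has not been shown to outdo immediate purification. You would also check it first on a different scaffold, and you would never treat an antibody this way. For today's ligand, though, keep the flask, look for the adducts, heat them away, and then purify.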